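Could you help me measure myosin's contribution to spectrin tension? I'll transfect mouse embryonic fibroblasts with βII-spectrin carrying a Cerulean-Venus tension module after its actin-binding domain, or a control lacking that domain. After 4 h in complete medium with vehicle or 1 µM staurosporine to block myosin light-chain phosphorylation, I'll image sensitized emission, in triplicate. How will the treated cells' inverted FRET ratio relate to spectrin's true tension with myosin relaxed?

Let's follow the sensor from synthesis to the final ratio. We make full-length βII-spectrin, which grips actin on one side of the module and joins the spectrin network on the other. Load separates Cerulean from Venus, so the inverted ratio rises with tension, provided that both connections hold.

Now we add staurosporine. Myosin relaxes, but 1 µM for 4 h is also a standard way to induce apoptosis, even in complete medium. Caspase-3 cuts βII-spectrin within its repeats and also cuts its partner, αII-spectrin. These cuts lie outside our module, so we get a fragment that keeps both fluorophores, and may still bind actin, but has lost its mechanical connection. It gives high, unloaded FRET, and the microscope averages it with whatever intact sensor remains. The extent depends on the fibroblast line, but at this dose and time we should expect substantial cleavage in many cells. Those that detach drop out of our measurement, while those still attached need not be intact.

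Could anything push the ratio the other way? Cutting between the fluorophores would abolish FRET, but the module is a much poorer caspase target than spectrin. Apoptotic acidification could dim Venus, probably a smaller effect, and our control should reveal it. That control cannot reveal the loss of load, however, because it is already unloaded. Seeing the treated sensor approach it would look just like successful relaxation.

So the treated cells' inverted ratio will most likely understate the tension that intact spectrin bears with myosin relaxed, falling toward the control value and exaggerating myosin's contribution. We should instead use roughly 30 minutes of Y-27632 or para-aminoblebbistatin, avoiding ordinary blebbistatin's fluorescence and blue-light toxicity, and confirm full-length sensor on an anti-GFP blot. Staurosporine with and without Z-VAD-FMK would show how much of the original drop depends on caspases.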